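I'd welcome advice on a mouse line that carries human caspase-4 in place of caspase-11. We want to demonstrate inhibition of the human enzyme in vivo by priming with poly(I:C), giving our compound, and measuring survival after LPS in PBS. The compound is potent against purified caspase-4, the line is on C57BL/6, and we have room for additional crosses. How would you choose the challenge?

A species mismatch between drug and target would ordinarily come first, but your mice carry the very enzyme that the compound inhibits.

Replacing one component, however, leaves the rest of the lethal response in place. Wherever an unchanged component is also essential, a drug acting there protects just as well as one acting on the intended target.

Your animals retain TLR4. In ordinary primed mice, it can remain essential for death at moderate LPS doses, and I suspect it could in yours. A mild challenge might then let an unnoticed effect on TLR4 stand as proof of caspase-4 inhibition.

Because priming is no guarantee of TLR4 independence, you need a dose that is lethal with the receptor gone. For mice with native caspase-11, a rough guide from one colony is 25 mg/kg, which spares only 20–30% of caspase knockouts. Your line may differ considerably in sensitivity, so don't copy that dose. Cross it onto *Tlr4*−/− and work upwards cautiously in small primed groups, with monitoring beyond 48 hours. Stop at the first dose that reliably produces humane endpoints, and check that mice with neither caspase fare better there than your humanised line. If they don't, use another readout. If they do, test the compound at that dose with and without TLR4, where a true inhibitor should protect both.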